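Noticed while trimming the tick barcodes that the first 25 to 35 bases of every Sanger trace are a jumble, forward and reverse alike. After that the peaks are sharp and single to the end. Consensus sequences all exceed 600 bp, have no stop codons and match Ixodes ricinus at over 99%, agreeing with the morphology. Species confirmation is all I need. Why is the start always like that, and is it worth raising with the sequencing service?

That is normal for Sanger sequencing, and there's no need to raise it. The shortest fragments separate poorly in the capillary, and their dye labels have a disproportionate effect on how they migrate, so the first 20 to 40 bases after the primer are rarely readable.

Trim the messy starts and any primer sequence at the far ends. Over 600 clean bases with no stop codons, a match above 99% and agreeing morphology are ample to report these as Ixodes ricinus. Each read usually covers the other's poor start anyway, so your consensus has probably lost very little.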